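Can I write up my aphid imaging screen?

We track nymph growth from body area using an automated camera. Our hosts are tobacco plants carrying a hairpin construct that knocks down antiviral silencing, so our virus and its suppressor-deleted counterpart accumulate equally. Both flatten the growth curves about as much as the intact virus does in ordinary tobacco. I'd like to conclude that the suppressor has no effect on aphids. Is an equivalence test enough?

No, because equivalent curves can have different causes. Your knockdown could change the intact virus's effect from discouraging feeding to harming aphids that feed normally, and the camera would see small nymphs either way.

Set up mock, intact and deletion treatments in both tobacco lines and confirm titers. After five days, move the nymphs to healthy ordinary tobacco and keep imaging, comparing growth rates with transferred mocks from the same line. Separately, record 12-hour electrical penetration graphs from about 15 adults per treatment. Compare phloem ingestion with matching mocks over the whole recording and each half.

Less ingestion plus recovery suggests deterrence. Undiminished ingestion without recovery suggests toxicity. Leave other combinations unclassified.

Your benchmark is intact virus in ordinary tobacco. If the deletion virus matches its mechanism in the knockdown, the suppressor is dispensable as the trigger, though it may still support accumulation. If intact virus switches mechanism only in the knockdown, the suppressor has a latent activity. Evidence for such switches is limited, so let these assays decide for tobacco.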